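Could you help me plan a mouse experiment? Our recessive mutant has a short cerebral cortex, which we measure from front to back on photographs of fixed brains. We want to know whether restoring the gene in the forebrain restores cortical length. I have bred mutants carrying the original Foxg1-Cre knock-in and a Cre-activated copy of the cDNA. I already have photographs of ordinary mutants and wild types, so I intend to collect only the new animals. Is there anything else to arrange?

Collect mutant littermates that carry Foxg1-Cre without the cDNA. That Cre allele replaces one copy of Foxg1, which the growing forebrain needs, so treat it as a second mutation. If it shortens the mutant cortex further and the cDNA wins that length back, your new animals will match the old photographs despite substantial rescue.

Measure three groups at the same age and on the same strain background: wild types (W), mutants with one Cre copy (D), and mutants with one Cre copy plus the cDNA (R). Report the difference in mean length, R − D, with its confidence interval. The fraction rescued is (R − D)/(W − D). Partial recovery could reflect correction of the damage added by the Cre allele, so it does not prove that the original defect was repaired.

If breeding allows, add plain mutants to measure the Cre allele's effect, cDNA-only mutants to detect leak, and Cre-carrying wild types. Those last animals cannot replace D, because a lost copy may matter much more in a mutant. Confirm any rescue with an independent forebrain driver whose expression you have checked.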